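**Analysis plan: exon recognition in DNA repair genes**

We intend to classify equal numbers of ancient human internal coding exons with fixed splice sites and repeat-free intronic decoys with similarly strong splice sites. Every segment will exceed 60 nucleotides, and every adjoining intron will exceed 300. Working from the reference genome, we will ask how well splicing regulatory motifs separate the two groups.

Our primary score will be (De − Di) / max(De, Di), or zero without any matches. De is sense-strand motif coverage of the segment, less 3 nucleotides per end. Di is pooled coverage of intronic positions −120 to −21 upstream and +7 to +106 downstream.

For human coding exons, including flanks lifts balanced accuracy to about 70%, adding roughly ten points for silencers and a few for enhancers over De alone.

We will call exons below −0.216 with the combined silencer hexamers, ESScomb, and separately above +0.136 with the combined enhancer hexamers, ESEcomb.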